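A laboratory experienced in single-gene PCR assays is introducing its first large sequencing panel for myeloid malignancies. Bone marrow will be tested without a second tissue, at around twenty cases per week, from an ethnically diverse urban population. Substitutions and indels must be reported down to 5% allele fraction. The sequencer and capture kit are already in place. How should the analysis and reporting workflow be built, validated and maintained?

At this volume, I would use a supported commercial tumor-only pipeline, with a named bioinformatics lead. Building your own makes sense only with permanent staff. Align to GRCh38, call below the reporting threshold at about 2%, and add a dedicated FLT3-ITD caller. Aim for at least 500× unique coverage across reportable bases.

Model artifacts using 30–50 normal samples. Filter using ancestry-specific frequencies from current gnomAD exomes and genomes, starting around 0.1%, while protecting known drivers because clonal hematopoiesis appears in population databases. Check which release the vendor supplies and keep missing frequencies distinct from zero, since older tables lifted to GRCh38 can lack even common alleles. Rarity does not prove somatic origin, especially in underrepresented ancestries.

Validate the locked workflow on at least 59 independently characterized specimens, supplemented with reference materials and dilutions around 5%. Establish sensitivity, positive predictive value and reproducibility by variant type. Challenge it with long FLT3-ITDs, CALR deletions, NPM1 insertions, GC-rich CEBPA and ASXL1 c.1934dup. Keep your PCR assays for urgent results and confirmation.

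Report using AMP/ASCO/CAP tiers, HGVS nomenclature, allele fractions and coverage gaps, with read review and pathologist sign-out. Flag possible germline findings, particularly in DDX41, RUNX1, GATA2 and CEBPA, for counseling and confirmation in cultured skin fibroblasts.

Include a near-threshold positive control, a blank and contamination checks in each run. Maintain a curated variant database, join proficiency testing, and rerun a fixed validation dataset after every software or annotation update, reviewing any newly filtered variants.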